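A little berberine makes silver nanoparticles clump, and those clumps amplify its Raman signal. Add ten times the best amount, hoping to coat every surface, and the signal weakens. The excess may reverse the particles' charge and push them apart again, although that is unconfirmed.

Now take yeast built to degrade a tagged protein on command. A receptor must connect that protein to the degradation machinery. Make a great deal of receptor and more protein can survive, possibly because each partner gets a receptor of its own. The mechanisms differ, but in both cases an agent that brings things together works best in moderation. Try that on a polymer.

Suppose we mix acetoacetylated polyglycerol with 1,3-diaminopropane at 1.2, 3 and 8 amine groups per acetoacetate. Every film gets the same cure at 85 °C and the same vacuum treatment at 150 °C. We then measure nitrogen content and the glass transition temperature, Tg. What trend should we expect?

We are supplying a connector far beyond the number of sites it can connect. Such a surplus tends to favour arrangements that do no useful work. The diamine is our berberine or receptor, and the chains are what it should join. You might predict that vacuum removes the surplus and Tg levels off. That holds for long ether diamines, but here it overestimates the last two films.

No analogy could tell you why. A diaminopropane held at one end can apparently attack its own enamine, closing a six-membered ring called an aminal. This probably spends a site without bridging chains, and it withstands the stripping. So expect the highest Tg, roughly 145 °C, near 1.2, and lower values at 3 and 8, even with nearly stoichiometric nitrogen throughout. Test crosslinking by swelling, and for the best film stay at 1.0–1.2.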